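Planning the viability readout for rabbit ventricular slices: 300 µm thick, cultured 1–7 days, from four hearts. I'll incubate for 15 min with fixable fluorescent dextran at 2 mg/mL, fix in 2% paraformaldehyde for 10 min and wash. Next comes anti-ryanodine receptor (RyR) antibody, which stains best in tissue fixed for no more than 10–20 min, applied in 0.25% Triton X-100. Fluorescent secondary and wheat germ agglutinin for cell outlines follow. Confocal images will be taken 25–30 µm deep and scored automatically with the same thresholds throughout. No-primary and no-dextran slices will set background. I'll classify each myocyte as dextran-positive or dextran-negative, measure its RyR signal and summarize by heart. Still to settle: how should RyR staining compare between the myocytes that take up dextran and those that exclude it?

Dextran marks myocytes whose membranes are leaky during the 15-minute incubation. The same leak exposes a cytosol normally near 0.1 µM calcium to roughly millimolar calcium, activating calpains and promoting RyR degradation over minutes to hours. Cells injured at slicing have had one to seven days to lose the protein. Freshly injured cells could admit dextran while retaining RyR, but should be a minority unless the final handling is rough.

One concern is whether brief fixation reaches the imaging plane and retains the dextran. With a rough tissue diffusion coefficient of 10–50 µm²/s, a small dextran travels 30 µm in about a minute or less, comfortably within the incubation. Formaldehyde arrives in seconds, and at about 0.7 M it greatly exceeds the dextran, which is roughly submillimolar. Crosslinking is slower and will be incomplete at ten minutes, but only enough dextran to exceed background must be anchored. Washing removes most free tracer before Triton opens the intact cells, so wholesale loss or redistribution is unlikely.

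Another concern is that antibodies might enter damaged cells more easily, making them look brighter. That would require intact membranes to remain a substantial barrier. Triton at 0.25%, roughly 4 mM, is more than ten times its critical micelle concentration and should permeabilize both populations in lightly fixed tissue. Antibodies penetrate more slowly than dextran, but an incubation of several hours to overnight should reach 25–30 µm, and both classes are compared at the same depth.

Dextran-positive myocytes should therefore show markedly weaker, disorganized or absent RyR staining, while dextran-negative myocytes should retain bright striations about 2 µm apart. The two labels should be largely mutually exclusive in each heart, with a few double-positive cells reflecting recent injury.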